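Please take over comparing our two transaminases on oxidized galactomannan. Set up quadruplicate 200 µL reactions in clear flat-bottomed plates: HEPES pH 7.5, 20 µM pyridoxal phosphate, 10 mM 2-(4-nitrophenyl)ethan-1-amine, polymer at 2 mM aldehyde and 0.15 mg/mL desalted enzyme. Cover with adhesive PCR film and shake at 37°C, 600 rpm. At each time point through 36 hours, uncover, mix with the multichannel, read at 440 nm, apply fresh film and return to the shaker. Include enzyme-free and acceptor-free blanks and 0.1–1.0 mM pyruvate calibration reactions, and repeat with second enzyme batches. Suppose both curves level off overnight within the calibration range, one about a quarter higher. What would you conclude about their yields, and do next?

Before turning plateau height into yield, we need to follow where the colour comes from. Transamination releases nitrophenylacetaldehyde, which condenses with spare donor to form a red precipitate. That is convenient for spotting activity on small soluble acceptors. For quantitation, we need each turnover to put the same amount of pigment, similarly dispersed, into the light path.

Galactomannan puts that in doubt. It is viscous and may bind pigment or keep it suspended, whereas pigment in the pyruvate wells can clump and settle. Its newly formed amines can also capture the released aldehyde or crosslink with remaining polymer aldehydes, changing colour and turbidity. Falling within the calibration range therefore does not make the calibration transferable. Repeated mixing and unsealing may also remove pigment or gel on tips and film, and enzymes working at different speeds could produce different particles and losses despite equal conversion.

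The enzyme-free blank covers direct reaction between donor and polymer, and the acceptor-free blank covers enzyme background. Neither contains aminated polymer, so neither corrects these effects. Carryover of keto acids is unlikely after desalting, and donor exhaustion is unlikely too, since even two donor molecules per aldehyde would consume only 4 of our 10 mM.

Even a true plateau has several readings. Accessible aldehydes may be exhausted, or an enzyme may have died during warm shaking with excess amine and little cofactor. Second batches would probably reproduce either behaviour, along with the optical bias.

I would conclude only that one enzyme gives more signal, with a substantial risk that the quarter misstates the yield difference. I am fairly sure the absorbance cannot settle it. Next, we should run unopened endpoint reactions and measure amination directly by NMR on polymer freed of donor, pigment and protein. We should also add fresh enzyme and cofactor to parallel plateaued reactions, using the same measurement to see whether conversion resumes.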